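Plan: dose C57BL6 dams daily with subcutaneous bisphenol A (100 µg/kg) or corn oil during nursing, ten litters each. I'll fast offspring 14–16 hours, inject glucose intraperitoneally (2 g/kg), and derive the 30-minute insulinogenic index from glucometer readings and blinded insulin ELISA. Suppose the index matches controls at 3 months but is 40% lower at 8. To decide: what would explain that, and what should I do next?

The index divides the insulin rise by the glucose rise, so either can lower it. Injected glucose is absorbed and then cleared, largely into muscle and liver. Insulin resistance, or a larger weight-based dose in fatter mice, could enlarge the denominator. With insulin unchanged, however, the glucose rise would need to be about 67% greater, which would be obvious in the raw readings. Healthy β-cells also usually answer resistance with more insulin, so resistance alone is a weaker explanation, although it could expose inadequate compensation.

Secreted insulin passes through the liver before reaching the sampled blood. Greater extraction could mimic poor secretion, but raising it from roughly 50% to 70% would be a large change, and obesity generally reduces clearance.

The likeliest explanation is an age-emergent shortfall in glucose-stimulated insulin secretion, although the index cannot distinguish fewer β-cells from poorer function. First inspect the insulin and glucose rises separately, alongside body weight, by sex and litter. Then, at eight months, measure early insulin and C-peptide responses and insulin tolerance. Follow with secretion from size-matched isolated islets at low glucose, high glucose and with KCl, plus insulin content and pancreatic β-cell mass. Impaired islet secretion would establish an intrinsic defect, while normal secretion would point to reduced mass or whole-body influences.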